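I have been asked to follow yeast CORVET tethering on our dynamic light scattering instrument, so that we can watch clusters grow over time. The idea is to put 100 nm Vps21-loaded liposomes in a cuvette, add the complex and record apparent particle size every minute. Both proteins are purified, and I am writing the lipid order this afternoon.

Most people would order the standard vacuole mix, but its 1–2 mol% PI3P could leave my trace flat with perfectly active protein. CORVET needs about 10 mol% for efficient tethering, and changing the detector does not change that. Plain dilinoleoyl PC/PE fails even with that much. I will therefore keep the entire dilinoleoyl vacuole mimic, including PE, PS, PA, soy PI, ergosterol and diacylglycerol, and raise long-chain PI3P to 10 mol% by removing PC. Since that level is only coarsely established, I will confirm it with a short titration in the cuvette.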